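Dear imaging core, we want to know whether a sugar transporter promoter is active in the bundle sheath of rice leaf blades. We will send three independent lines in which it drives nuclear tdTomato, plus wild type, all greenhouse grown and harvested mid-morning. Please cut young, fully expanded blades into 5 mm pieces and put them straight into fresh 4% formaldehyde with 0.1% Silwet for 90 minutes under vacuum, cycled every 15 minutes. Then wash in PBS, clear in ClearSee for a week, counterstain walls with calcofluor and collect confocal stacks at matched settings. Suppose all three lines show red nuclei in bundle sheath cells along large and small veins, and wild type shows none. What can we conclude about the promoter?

The observation would be red nuclei in one identifiable cell layer, in three independent lines and never in wild type. Rice leaves have plenty of autofluorescence from walls and residual chlorophyll, but that should appear in wild type at matched settings and would not be confined to nuclei. An insertion beside a local enhancer could mislead in one line, but hardly in the same way in three.

Could cutting have switched the promoter on? The pieces go straight into fixative, and formaldehyde diffuses through a tenth of a millimetre of wet tissue in seconds to minutes. The waxy surface slows entry, which the surfactant and vacuum help overcome. Even travelling 2.5 mm from a cut end takes only around an hour. Transcription, translation and tdTomato maturation together need an hour or more to build a useful signal, so fixation should win. Poor fixation or a week of clearing would tend to lose signal, and would not create it in these nuclei.

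Might the protein have come from neighbouring cells? At about 55 kilodaltons, with nuclear targeting retaining it, tdTomato should pass poorly through plasmodesmata in an expanded leaf. Mistaking the cell type is also unlikely, because calcofluor outlines the large bundle sheath cells and the stacks separate them from the vascular cells inside.

Timing is less sharply defined. The reporter can persist for days, so it records accumulated expression and cannot show that transcription was occurring at mid-morning. That limits the detail of the claim, but you asked only whether the promoter works in this tissue.

You could conclude that this promoter fragment drives expression in the bundle sheath of both large and small veins in young rice blades under your greenhouse conditions. I would be highly confident of that and would run the protocol as written. The result would not by itself show that expression is exclusive to those cells, or that the native transporter protein accumulates there.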